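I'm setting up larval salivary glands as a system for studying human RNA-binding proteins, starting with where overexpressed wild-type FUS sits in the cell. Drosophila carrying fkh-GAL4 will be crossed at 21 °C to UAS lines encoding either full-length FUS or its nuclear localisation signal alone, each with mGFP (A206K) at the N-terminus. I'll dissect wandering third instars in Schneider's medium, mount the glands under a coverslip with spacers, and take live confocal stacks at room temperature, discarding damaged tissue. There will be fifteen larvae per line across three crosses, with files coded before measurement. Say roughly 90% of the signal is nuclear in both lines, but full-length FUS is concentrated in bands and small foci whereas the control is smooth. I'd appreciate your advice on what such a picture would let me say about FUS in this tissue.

You could say that overexpressed, tagged wild-type FUS is mainly nuclear in living salivary gland cells, and that sequences outside its localisation signal concentrate it at particular sites within the nucleus.

The matching nuclear fractions show that the signal alone is enough for that degree of nuclear accumulation, while the bands and foci need the rest of the protein. Could mGFP be creating them? It would have to cluster or bind nuclear structures, but A206K largely abolishes GFP's weak dimerisation, and your control puts the same tag in the same compartment and stays smooth. The tag is therefore an unlikely cause. Live imaging of undamaged, uncompressed glands also avoids fixation and squashing artefacts.

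In these nuclei, bands most likely reflect association with polytene chromosomes, as you might expect of a protein that binds nascent RNA. The foci are local concentrations of FUS, although still images cannot tell you whether they are liquid or solid. I would report the pattern as predominantly nuclear, with foci and banding consistent with chromosome association.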